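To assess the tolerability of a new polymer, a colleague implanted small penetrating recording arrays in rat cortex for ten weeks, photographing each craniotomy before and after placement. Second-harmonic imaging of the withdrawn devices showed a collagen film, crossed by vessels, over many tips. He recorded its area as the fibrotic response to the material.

That film could be the rat's own pia, dragged over the tips during withdrawal, since pia and scar both contain fibrillar collagen. Trace its vessels from the tip side, mirror them, and compare them with the implant site photographed before placement. The method has little validation, so check that deliberately misaligned traces fit worse. Exclude matching membrane from the fibrotic area, while allowing that scar may accompany it. If those channels recorded large spikes through the last sessions, displacement is supported. If they recorded poorly, failed penetration remains possible.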